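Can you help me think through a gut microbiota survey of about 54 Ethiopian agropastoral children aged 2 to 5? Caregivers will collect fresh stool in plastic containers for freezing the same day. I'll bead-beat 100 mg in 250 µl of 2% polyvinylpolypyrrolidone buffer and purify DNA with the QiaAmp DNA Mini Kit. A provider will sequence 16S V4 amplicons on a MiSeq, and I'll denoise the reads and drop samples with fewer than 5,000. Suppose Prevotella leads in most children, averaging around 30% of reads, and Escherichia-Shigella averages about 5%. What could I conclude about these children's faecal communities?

Following the DNA from child to read count, the first opportunity for change is the container. Escherichia can multiply in warm stool before freezing, which could inflate its 5%. Same-day freezing limits this, and it is unlikely to create Prevotella dominance, but keep samples cool and record the delays.

At extraction, tough Gram-positive cells can stay unbroken and take their DNA into the discarded pellet, favouring both of your easily lysed groups. Bead-beating addresses that, while the polyvinylpolypyrrolidone and column remove inhibitors. Some bias will remain, but probably too little to overturn the broad pattern.

At amplification, reagent or handling DNA could join in, and Escherichia is a familiar contaminant. However, 100 mg of stool holds roughly billions of bacteria, so contamination would need to rival around a hundred million cells to supply 5%. Ordinary background is orders of magnitude lower.

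You could therefore conclude that most of these children have Prevotella-dominated faecal communities, with a smaller but appreciable Escherichia-Shigella component. Report the 30% and 5% as shares of 16S reads, since gene copy numbers vary among taxa. V4 cannot separate commensal E. coli from pathogenic strains or Shigella, so that signal does not establish infection.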